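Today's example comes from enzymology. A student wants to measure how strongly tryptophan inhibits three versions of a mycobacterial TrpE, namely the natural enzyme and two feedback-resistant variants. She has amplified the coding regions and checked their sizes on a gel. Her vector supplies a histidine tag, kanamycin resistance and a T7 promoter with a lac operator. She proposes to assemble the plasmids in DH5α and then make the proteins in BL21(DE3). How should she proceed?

She should proceed just as she proposes. There is a setting in which these alleles can defeat routine cloning, so let us see whether she is in it. Behind a constitutive promoter such as hsp60, feedback-resistant TrpE is made as soon as the plasmid enters E. coli. Correct clones may then never appear, probably because the enzyme drains chorismate or overproduces anthranilate, although that mechanism is unproven. In that setting you would electroporate the ligation directly into the mycobacterium.

Now look at her promoter. It needs T7 RNA polymerase, which DH5α does not have. Her genes will be essentially silent during cloning, so she has no reason to change hosts.

First, she cuts the vector and inserts with two enzymes that leave incompatible ends, purifies the fragments and ligates them in frame with the tag. She also sets up a ligation without insert.

Second, she transforms DH5α, lets the cells recover and grows them overnight on LB agar with kanamycin. The plate without insert tells her how much background to expect.

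Third, she tests a few colonies per construct by PCR, pairing a vector primer with an insert primer, and prepares plasmid from the positives.

Fourth, she checks each plasmid by digestion and sequences the promoter, tag and complete coding region. A gel cannot distinguish a point mutant from its parent.

Fifth, she moves the confirmed plasmids into BL21(DE3). This strain does carry the polymerase, but the lac repressor holds expression down, and glucose in the starter culture helps limit leakage. She grows the cells to mid-log phase and only then adds IPTG.

Finally, she purifies the proteins and measures their activity across a range of tryptophan concentrations.

What decided the route was whether the gene would be switched on in the cloning host. Hers stays off, and the ordinary procedure is the right one.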